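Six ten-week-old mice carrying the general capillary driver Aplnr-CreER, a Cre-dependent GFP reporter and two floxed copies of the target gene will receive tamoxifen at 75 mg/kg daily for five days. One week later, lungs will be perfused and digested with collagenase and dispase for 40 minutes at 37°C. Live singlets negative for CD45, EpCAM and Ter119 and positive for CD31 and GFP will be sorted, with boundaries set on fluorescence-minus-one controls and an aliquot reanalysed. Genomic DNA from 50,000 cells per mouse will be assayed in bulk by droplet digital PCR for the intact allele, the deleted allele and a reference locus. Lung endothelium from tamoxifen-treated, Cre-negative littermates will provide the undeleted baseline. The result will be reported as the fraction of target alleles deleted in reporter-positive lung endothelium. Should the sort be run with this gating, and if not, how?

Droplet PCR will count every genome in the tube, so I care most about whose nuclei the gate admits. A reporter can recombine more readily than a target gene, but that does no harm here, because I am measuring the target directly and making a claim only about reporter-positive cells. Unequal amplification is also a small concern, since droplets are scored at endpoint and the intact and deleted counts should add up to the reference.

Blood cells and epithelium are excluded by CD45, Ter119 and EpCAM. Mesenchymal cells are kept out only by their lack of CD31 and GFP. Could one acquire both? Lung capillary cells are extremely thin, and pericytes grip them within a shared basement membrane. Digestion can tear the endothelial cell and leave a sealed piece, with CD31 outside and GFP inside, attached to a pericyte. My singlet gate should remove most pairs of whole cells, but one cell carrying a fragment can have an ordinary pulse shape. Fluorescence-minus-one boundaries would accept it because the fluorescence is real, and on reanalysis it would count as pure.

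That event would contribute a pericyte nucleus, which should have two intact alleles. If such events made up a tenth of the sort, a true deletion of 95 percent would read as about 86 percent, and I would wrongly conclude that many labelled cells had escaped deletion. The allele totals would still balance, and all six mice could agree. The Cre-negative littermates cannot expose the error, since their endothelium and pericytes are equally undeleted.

That tenth was only my illustration, though, so does anything in this preparation point to such a number? Collagenase and dispase attack the matrix holding the two cells together. A pericyte would have to keep its fragment through digestion and washing, pass as a live singlet, and carry enough of both CD31 and GFP to clear two boundaries. Some may, but a scrap should usually be dimmer than a whole cell, and capillary endothelium is plentiful in lung. Nothing here suggests more than ordinary sort impurity. At 2 percent, for example, a true 95 percent would read as about 93, which would not alter my interpretation.

Nor do I need to distinguish among the endothelial cells admitted. I am reporting deletion in reporter-positive lung endothelium, so any labelled endothelial cell belongs in the tube, whether it came from a capillary, an artery or a vein. Selecting a subtype would make the sample fit that description less well.

I will run the sort with the gating as proposed. As a cheap precaution, I will look at a few nuclear-stained cells left from the first reanalysis aliquot to confirm that GFP surrounds the nuclei.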